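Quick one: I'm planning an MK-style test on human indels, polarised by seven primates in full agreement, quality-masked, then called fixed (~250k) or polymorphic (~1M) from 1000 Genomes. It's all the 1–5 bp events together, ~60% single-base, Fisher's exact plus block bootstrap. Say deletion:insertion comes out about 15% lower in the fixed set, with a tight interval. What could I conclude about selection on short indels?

A stable mutational bias towards deletions affects both classes equally, so it cancels. My main worry would be recurrent single-base slippage causing wrong ancestral calls, but requiring seven primates to agree removes most of those unstable sites. The block bootstrap handles linkage, so your tight interval is meaningful. The comparison is relative, though, and measures fixation bias from any source, including any gene conversion favouring insertions.

You could conclude that, across 1–5 bp events pooled, deletions contribute about 15% fewer fixations per polymorphism than insertions do. That supports stronger purifying selection against short deletions, without showing that insertions are either neutral or beneficial.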